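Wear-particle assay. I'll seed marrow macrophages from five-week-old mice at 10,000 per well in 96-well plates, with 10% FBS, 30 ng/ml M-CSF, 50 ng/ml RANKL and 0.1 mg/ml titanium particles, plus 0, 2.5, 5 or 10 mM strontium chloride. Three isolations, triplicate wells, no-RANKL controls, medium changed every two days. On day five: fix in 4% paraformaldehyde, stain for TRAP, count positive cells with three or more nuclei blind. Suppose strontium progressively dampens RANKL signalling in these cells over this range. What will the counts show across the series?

I start with 10,000 precursors, each of which can stay a macrophage, become a TRAP-positive mononuclear cell, fuse, or die. M-CSF supports survival, and 50 ng/ml RANKL should give plenty of osteoclasts by day five. The titanium settles and is engulfed, but its load is the same across the series.

Could strontium be removing precursors by killing them? It would have to eliminate a sizeable fraction to mimic a strong block of differentiation. Strontium is a well-tolerated calcium analogue, and 10 mM of the chloride adds only about 30 mOsm, roughly a tenth of the medium's osmolarity. I might see some stress at the top dose, but I don't expect extensive death with serum and M-CSF present. Total nuclei in the fixed wells would show it.

Next I ask whether the strontium stays available. Some binds to serum proteins or titanium, and some may precipitate with phosphate or carbonate. Phosphate is only about 1 mM, though, and the medium is renewed every two days, so I expect any losses to compress the upper doses slightly without changing their order.

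Then the cells fuse, and I count objects. Weaker fusion could turn one giant cell into several small ones and raise the count. That would need the untreated wells to have merged into sheets, or to be dying and washing away before fixation. Day five is usually around the peak, and weaker RANKL signalling also cuts the supply of cells able to fuse, so a reversal seems unlikely. Fixation preserves the adherent cells, and my threshold leaves out those stalled at one or two nuclei, which is the loss I want to detect.

I expect the counts to fall progressively, highest without strontium, lower at 2.5 and 5 mM, and lowest at 10 mM. The remaining osteoclasts should be smaller, with fewer nuclei, and the no-RANKL wells should have essentially none.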